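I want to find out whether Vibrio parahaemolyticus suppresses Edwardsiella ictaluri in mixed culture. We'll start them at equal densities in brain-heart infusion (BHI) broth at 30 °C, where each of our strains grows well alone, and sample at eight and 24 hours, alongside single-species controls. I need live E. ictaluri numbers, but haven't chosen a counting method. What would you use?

One might ask whether a marine and a freshwater organism can share a broth, but yours both grow well in it.

I'd think more about the move from broth to plate, where cells are separated from their own kind and only some samples supply other neighbours. Wherever bystanders can clear a harmful substance, their presence changes the chance that a cell is counted.

On unsupplemented BHI agar, E. ictaluri can come up in patches rather than colonies, probably because isolated cells are stopped by peroxide. Your Vibrio is catalase-positive and could shelter cells near it. The controls would then be undercounted more than the mixtures, making suppression look weaker than it is.

Spot tenfold dilutions on BHI agar with bovine liver catalase, which lets isolated colonies form. Add it freshly dissolved and filter-sterilized, to 100 U/mL, after cooling the agar to 45–50 °C. Keep the plates cold and dark, and use one batch for at least three cultures per condition. Read after overnight incubation at 30 °C and again at 48 hours.

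Plate each species alone first, to confirm that you can pick out the yellowish E. ictaluri colonies. If you can't, or the Vibrio overruns them, combine a selective agent with the catalase. Measure its recovery against nonselective catalase agar, because two media lacking the enzyme could agree merely by both failing.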